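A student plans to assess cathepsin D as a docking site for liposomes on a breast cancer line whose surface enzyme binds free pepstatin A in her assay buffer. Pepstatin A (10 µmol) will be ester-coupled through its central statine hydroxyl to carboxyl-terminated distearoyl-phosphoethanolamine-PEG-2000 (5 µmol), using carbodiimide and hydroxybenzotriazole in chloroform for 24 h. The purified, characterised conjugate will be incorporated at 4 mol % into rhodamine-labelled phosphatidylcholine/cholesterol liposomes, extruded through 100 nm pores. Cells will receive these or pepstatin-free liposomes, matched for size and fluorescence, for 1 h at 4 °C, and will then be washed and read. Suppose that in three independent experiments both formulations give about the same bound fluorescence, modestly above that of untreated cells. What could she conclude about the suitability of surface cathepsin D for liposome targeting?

The comparison tests cathepsin D only if tethered pepstatin still binds it. A 100 nm liposome contains roughly 100,000 lipids, so 4 mol % provides about 2,000 outward-facing ligands. Supply is ample, and an hour in the cold should allow a high-affinity interaction to register.

The difficulty is the attachment site. The central statine hydroxyl sits between the two catalytic aspartates and mimics the tetrahedral intermediate of peptide hydrolysis. Esterifying it removes that interaction and places a PEG chain where the cleft has no room for one. Free pepstatin binds at nanomolar concentrations or below, but this conjugate should be weaker by orders of magnitude. Multivalency is unlikely to rescue ligands that cannot enter the site, and ester hydrolysis would be negligible in an hour at 4 °C and would only release free inhibitor. Chemical characterisation would not reveal the lost activity.

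She could therefore conclude nothing about the target's suitability. The equal, modest signals most likely reflect nonspecific adsorption of two effectively untargeted formulations. She should attach pepstatin through its C-terminal carboxyl to amino-PEG-lipid, leaving the hydroxyl free, confirm that the liposomes inhibit purified cathepsin D, and repeat the binding assay with excess free pepstatin as a competitor.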